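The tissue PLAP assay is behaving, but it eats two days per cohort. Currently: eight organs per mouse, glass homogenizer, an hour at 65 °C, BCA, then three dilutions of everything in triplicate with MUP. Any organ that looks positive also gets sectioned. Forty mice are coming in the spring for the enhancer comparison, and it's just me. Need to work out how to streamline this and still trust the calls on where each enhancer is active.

I'd switch to a bead mill and one dilution in duplicate, and section only representative animals. That takes 320 organs from 2,880 sample wells to 640.

At harvest, I'll freeze a consistent 20 to 50 mg piece in a prelabeled bead tube and bank another in OCT. Then I can homogenize in batches of 24, with enhancers mixed across batches, and move everything into 96-well format. Aliquots can have their hour at 65 °C in a thermocycler while I run the BCA on unheated lysate. If I can't borrow a mill, a rotor-stator with disposable probes will do.

A 20 to 30 minute kinetic MUP read should replace the dilution series, with each organ's dilution chosen from my existing data and repeats only for curved or off-scale traces. Every plate gets a PLAP standard and a pooled positive lysate.

To trust the calls, I need each organ from several vehicle-treated mice and ideally a group with no enhancer. I'll set the cutoff beforehand, say three standard deviations above that organ's control mean. I'll section two or three mice per enhancer for positive organs, plus borderline ones and expected targets that read negative, since homogenates can hide rare positive cells.

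If kidney is among the eight, its endogenous activity can stay high even after the hour of heating, mimicking expression or hiding a weak signal. I'll call it positive only if it exceeds vehicle kidneys and staining agrees. If both groups read similarly high and representative sections are negative, I'll exclude the kidney values as background and say why.

Before spring, I'll run one cohort both ways, checking especially that heart and muscle break up fully.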